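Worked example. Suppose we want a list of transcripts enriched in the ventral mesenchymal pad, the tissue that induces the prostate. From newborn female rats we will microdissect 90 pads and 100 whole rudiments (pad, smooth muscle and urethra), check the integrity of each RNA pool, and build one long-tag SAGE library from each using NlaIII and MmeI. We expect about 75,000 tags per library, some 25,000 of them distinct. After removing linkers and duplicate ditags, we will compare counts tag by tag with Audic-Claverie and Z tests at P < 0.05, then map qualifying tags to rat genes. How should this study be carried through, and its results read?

Follow a pad cell through the collection. It loses its blood supply, is cut from its neighbours and waits while other animals are dissected. If it stays warm, it can induce Fos, Egr1 and similar genes within tens of minutes, and it endures more handling than its counterpart in an intact rudiment. Its RNA would still pass your integrity check. Cold dissection, matched timing and prompt freezing in small batches should confine this problem to a few recognisable stress transcripts.

Now follow one of its messages into the library. At one copy in 25,000, it is sampled about three times, and chance can easily make that six in one library and one in the other. Most of your distinct tags will appear only once or twice and cannot reach significance. Roughly a few thousand will be testable, so P < 0.05 could yield something like 50 to 150 falsely pad-enriched tags. That is a large share of a list likely to number in the hundreds. Requiring both tests helps little, because they use the same counts, and pooling animals does not remove tag sampling noise.

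The same message is also present in your comparator, which contains the pad. If the pad supplies, say, a third of the rudiment's mRNA, even a perfectly specific transcript is enriched only threefold. An expected nine tags against three is borderline, so many real, scarce signalling transcripts will be missed.

Build the libraries, but expect a candidate list with a substantial false fraction. Estimate the false discovery rate, rank tags by count and ratio, retain unambiguous gene matches, and check that smooth muscle and epithelial markers are depleted from the pad. Call a transcript enriched only after quantitative PCR on fresh, independent pools confirms it, and use in situ hybridisation on promptly fixed rudiments to establish its location.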